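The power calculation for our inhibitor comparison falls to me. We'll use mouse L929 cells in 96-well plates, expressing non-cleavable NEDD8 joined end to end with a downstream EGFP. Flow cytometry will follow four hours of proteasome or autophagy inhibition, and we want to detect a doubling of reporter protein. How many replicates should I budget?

My effect size is in protein, but my data will be light from a tag tethered tightly to something else. If tethering dims the tag, background dominates, and doubling the protein comes nowhere near doubling the reading.

This direct fusion is almost nonfluorescent in mammalian cells, probably because EGFP can't fold or mature properly. More replicates would just give me a precise underestimate, perhaps zero for autophagy.

The budget therefore starts with adding an eight-residue spacer, which restores fluorescence and keeps turnover quick. Next comes a pilot in L929 cells, using 10 µM MLN7243 for three hours to stop ubiquitin activation. I'll divide fluorescence gained by band intensity gained on a linear-range blot, looking for a value near that of a trusted destabilized GFP beside it. Only then will I set replicate numbers from the spaced reporter's signal and day-to-day scatter, reserving blots for negative flow results.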